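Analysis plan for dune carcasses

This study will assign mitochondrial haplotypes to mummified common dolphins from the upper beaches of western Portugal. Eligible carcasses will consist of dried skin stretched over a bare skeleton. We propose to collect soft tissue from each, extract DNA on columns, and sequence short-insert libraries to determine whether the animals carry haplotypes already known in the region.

Skin will be sampled as usual. Choosing it can cost fragment length when a mummified dolphin still has muscle to freeze, although laboratories' results differ and that choice calls for an in-house comparison. These carcasses retain no muscle, so the question does not arise.

Samples will be held in 96% ethanol, which leaves skin DNA less fragmented than freezing, then disrupted and digested overnight. We will determine fragment sizes by electrophoresis, because yield does not indicate them, and prepare degraded-input libraries from each animal's most intact skin extract.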